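Dear student,

An enzymologist would naturally assume that relatives of the T7 RNA-making enzyme will like its mildly alkaline buffer. Some actually prefer mild acidity, and their apparent inferiority shrinks greatly once they are tested at a lower pH.

Someone studying DNA repair might likewise call peptide-linked damage uncuttable, since the enzyme APE1 hardly touches it in standard buffer. Lower the magnesium and pH and, for unexplained reasons, cutting slowly proceeds. Both people would mistake behaviour under one condition for a permanent property.

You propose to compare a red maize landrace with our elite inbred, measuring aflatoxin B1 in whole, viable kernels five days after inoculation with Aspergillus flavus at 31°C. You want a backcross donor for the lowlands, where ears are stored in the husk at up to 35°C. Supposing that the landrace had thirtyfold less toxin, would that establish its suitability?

Your comparison also rests on one conventional setting. The incubator is your buffer, and the landrace resembles that seemingly uncuttable DNA, in logic though not in mechanism. You would have established an advantage at 31°C, and might backcross for years to transfer something useless in the lowlands.

Even so large an advantage can vanish at 35°C, leaving both kinds of kernel heavily contaminated. Probably the host's resistance gives way, though few lines have been examined. Please test both parents at 31°C and 35°C simultaneously, with three replicates in two runs. If they converge when hot, don't dismiss the run as faulty. Look for another donor, and screen it hot before crossing.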